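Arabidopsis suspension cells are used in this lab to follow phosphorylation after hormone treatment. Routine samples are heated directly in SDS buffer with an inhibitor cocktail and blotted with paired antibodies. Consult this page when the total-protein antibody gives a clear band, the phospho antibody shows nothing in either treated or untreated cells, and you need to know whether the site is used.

The usual impulse is to immunoprecipitate, but hot SDS extraction may already have abolished the phospho signal, even with inhibitors present and total protein intact.

1. Halve one treated culture and snap-freeze both portions, keeping the biology identical.
2. Process one routinely. Disrupt the other with glass beads in chilled Triton buffer with inhibitors, never heating it, to bypass the suspect treatment.
3. Blot equal amounts together with both antibodies. A specific band confined to the bead sample exposes a false negative.
4. Switch only if detection improves, because supporting evidence is limited and comes from yeast.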